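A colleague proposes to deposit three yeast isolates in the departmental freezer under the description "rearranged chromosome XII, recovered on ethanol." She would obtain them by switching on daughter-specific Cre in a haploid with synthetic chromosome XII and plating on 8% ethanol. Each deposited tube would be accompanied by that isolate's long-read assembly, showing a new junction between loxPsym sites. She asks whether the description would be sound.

Survival on 8% ethanol does not establish rearrangement in Cre-induced synthetic XII haploids, because many of the colonies have no detectable change, even when nothing grows without induction. This matters whenever isolates are labelled from growth alone. Her three would each have a sequenced new junction, which directly supports the description. Selecting for a reporter of Cre activity would tell her nothing further, and her wording records where the isolates came from without claiming why they grew. She should deposit them with the description as written.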